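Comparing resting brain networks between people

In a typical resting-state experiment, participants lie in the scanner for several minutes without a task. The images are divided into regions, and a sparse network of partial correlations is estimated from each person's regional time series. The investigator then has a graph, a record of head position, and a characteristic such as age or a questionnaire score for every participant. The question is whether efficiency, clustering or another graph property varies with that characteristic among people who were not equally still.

When the estimator is graphical lasso, the stage at which the global signal is handled matters. Entering it as another node looks like statistical control, yet leaves associations between motion and graph metrics essentially intact. Removing it by regression before estimation weakens them. The reason is unsettled. The choice matters most at densities near 5–25%, since denser graphs show few motion effects.

1. Remove drift, white matter and cerebrospinal fluid signals, the six realignment parameters, their preceding values, and the squares of both sets.
2. Fit x = a + b·g + e, where x is a regional series and g is the brain-wide mean. Submit the residuals e to graphical lasso. Retain a parallel analysis without this step, which can bias group comparisons.
3. Choose individual penalties that equalize density across approximately 2–50%.
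4. At each density, correlate the metrics with mean framewise displacement, comparing analyses by a paired participant bootstrap.
5. Model each metric on the characteristic, mean displacement and mean pairwise correlation. This can remove true effects when the characteristic tracks movement.

The evidence base is small, so step 4 is especially important in restless populations.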